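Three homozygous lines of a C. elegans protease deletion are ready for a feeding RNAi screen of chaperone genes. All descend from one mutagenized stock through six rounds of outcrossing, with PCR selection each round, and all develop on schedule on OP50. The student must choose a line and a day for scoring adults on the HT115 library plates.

Each selected meiosis retains a neighboring mutation with probability 1 − r, where r is the recombination fraction. Six give (1 − r)^6, or 74% at 5 cM.

Normal growth lowers those odds only where carriers would look abnormal. OP50 can fail that requirement: RB2355's background copper-importer mutation is almost silent there, though severe on HT115 without RNAi. Even 1% OP50 can obscure it.

It follows that the student should time all three lines from bleached eggs on pure empty-vector HT115, keep one matching an independent allele, and only then set the scoring day.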